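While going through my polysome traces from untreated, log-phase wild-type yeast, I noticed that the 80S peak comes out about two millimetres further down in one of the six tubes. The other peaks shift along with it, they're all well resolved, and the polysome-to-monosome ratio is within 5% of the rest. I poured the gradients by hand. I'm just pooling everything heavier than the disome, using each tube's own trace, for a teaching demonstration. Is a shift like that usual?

Yes, that's entirely usual for hand-poured gradients, and I'd use the tube along with the other five. Small differences in layer volumes, mixing at the interfaces or the amount loaded can easily move the profile by a couple of millimetres. Because the peaks move together, stay well resolved and give the same polysome-to-monosome ratio, the shift reflects the gradient and gives you no reason to doubt the sample.

Cutting by each tube's own trace already corrects for it. Start the pool at the trough between the disome and trisome, allowing as usual for the delay between the detector and the outlet, and you'll collect equivalent material from all six.

For the demonstration, it's worth overlaying the shifted trace on one of the others, first as recorded and then aligned at the 80S peak. It shows students nicely why we choose fractions by the peaks instead of by fraction number.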